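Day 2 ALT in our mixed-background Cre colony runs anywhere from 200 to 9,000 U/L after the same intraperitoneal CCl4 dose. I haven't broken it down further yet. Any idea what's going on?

My first bet is inconsistent delivery. Intraperitoneal injections sometimes land in gut, fat or under the skin, which could explain the lowest values. Sex and mixed background come next, followed by a real Cre or genotype effect.

Plot ALT by sex, genotype, litter, dosing day and injector, then check H&E from both extremes. Scattered low values with little necrosis suggest missed doses, while clustering by litter suggests background. Low ALT despite extensive necrosis points to serum handling or an out-of-range assay, so rerun those diluted.

Next time, dose by weight from a fresh, well-mixed 10% dilution in oil, using a glass syringe at a fixed time of day. Compare same-sex littermates, and add a 24-hour bleed, since ALT can be falling by day 2. If the spread persists, try gavage or backcross.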